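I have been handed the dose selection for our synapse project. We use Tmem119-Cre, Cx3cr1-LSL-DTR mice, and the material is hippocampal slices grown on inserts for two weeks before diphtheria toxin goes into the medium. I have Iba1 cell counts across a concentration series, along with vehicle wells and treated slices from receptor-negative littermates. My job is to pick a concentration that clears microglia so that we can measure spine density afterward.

These counts arise from toxin diffusing through cultured tissue and killing cells that bear its receptor. Could another organ be responding first? After systemic injection it could, because lung interstitial macrophages express both drivers and die at roughly a tenth of the dose that reduces microglia. I would then want low doses and early lung harvests. But my slices meet the toxin in a dish, so no lung is exposed. I will simply choose the lowest concentration that clears microglia while leaving receptor-negative slices healthy, and move on to spines.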